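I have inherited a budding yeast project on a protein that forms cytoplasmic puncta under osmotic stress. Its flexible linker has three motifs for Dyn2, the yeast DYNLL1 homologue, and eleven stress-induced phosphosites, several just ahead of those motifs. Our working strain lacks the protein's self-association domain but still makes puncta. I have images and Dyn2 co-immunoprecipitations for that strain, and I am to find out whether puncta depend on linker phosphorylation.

Puncta in this strain probably arise from several modest Dyn2 contacts working together, since the other assembly route is gone. An alanine removes a phosphorylation site, but it also changes a side chain that Dyn2 might touch. With DYNLL1, a serine five residues ahead of the anchor can matter, and small losses at neighbouring motifs add up. An eleven-alanine mutant could therefore lose puncta for reasons unrelated to phosphate.

I will first shade each anchor, five or more residues before it and a few after. I am borrowing those limits from the mammalian protein, so uncertain positions get shaded too. Only unshaded sites go into my main allele. Each shaded site gets its own allele, followed by combinations.

I will measure puncta and Dyn2 recovery against the parent and an anchor-disabled allele, always without the self-association domain, before and after stress. Wherever binding slips, I will compare unphosphorylated wild-type and mutant linkers, since a difference there must come from the substitution. If the main allele behaves normally, I still need the other alleles to judge the shaded sites.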